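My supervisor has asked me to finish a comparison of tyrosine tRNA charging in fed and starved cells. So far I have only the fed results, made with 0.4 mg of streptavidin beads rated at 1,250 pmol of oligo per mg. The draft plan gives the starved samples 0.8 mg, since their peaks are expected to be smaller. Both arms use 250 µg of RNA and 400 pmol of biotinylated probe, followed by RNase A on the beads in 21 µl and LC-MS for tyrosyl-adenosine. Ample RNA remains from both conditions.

What would the second 0.4 mg buy me? The requirement is around 1.25 × 400 pmol ÷ 1,250 pmol/mg = 0.4 mg, so the probe is already accommodated. Packing twice that into the same small digest could cut the measured product by half or more. That would look exactly like starvation lowering charging, and I would be inclined to believe it.

Normalizing would not rescue me. I will still calculate (combined 2′ and 3′ areas ÷ standard area) × (total supernatant volume ÷ aliquot volume), but a standard added afterward cannot account for product that never left the pellet.

Both arms therefore get the same bead mass. If the starved peaks prove too low, I will rerun both conditions with twice the RNA. I cannot raise just one and divide by two, because the response need not be proportional.

The size of the bead effect is uncertain for this tRNA. Before starting, I will portion out one fed extract over 0.2, 0.4 and 0.8 mg, with three replicates apiece, and carry forward the lowest mass whose signal is close to the highest.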